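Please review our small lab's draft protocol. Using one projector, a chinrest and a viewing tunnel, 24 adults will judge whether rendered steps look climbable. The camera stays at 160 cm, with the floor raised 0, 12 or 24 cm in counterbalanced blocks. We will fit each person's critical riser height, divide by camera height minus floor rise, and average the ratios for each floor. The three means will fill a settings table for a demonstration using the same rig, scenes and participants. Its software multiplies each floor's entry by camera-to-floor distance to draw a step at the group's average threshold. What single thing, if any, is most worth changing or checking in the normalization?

Your three denominators are 160, 148 and 136 cm, so the largest floor rise reduces simulated eye height by 15%. Observers may not register all of that change, particularly with a chinrest and a real floor supplying competing cues. If someone's threshold stayed at 80 cm, for example, their ratio would climb from 0.50 to 0.59 with no change in judgment. That would matter if you were claiming a constant ratio of perceived eye height, or applying one ratio to every floor.

Your software, however, takes a separate entry for each floor and multiplies it by the same distance you divided by. Within a floor, that distance is identical for all 24 people, so the mean ratio is exactly the mean critical height divided by a constant. In the example, 80 divided by 136 is stored, multiplied by 136 and drawn as 80 cm. Any mismatch between geometric and perceived eye height is already contained in the measured threshold and is reproduced with it.

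Differences in leg length could spread individual thresholds by several centimeters, but you want the group average and are bringing back the same group. Projection distortion and depth compression likewise carry over with the same rig and scenes, and counterbalancing spreads order effects across floors. Rounding is the only loss in the conversion, and even two decimal places would cost at most 0.8 cm.

I see nothing in the normalization that puts this demonstration at risk, since it returns each floor's measured mean threshold by construction. Go ahead with the protocol as drafted.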